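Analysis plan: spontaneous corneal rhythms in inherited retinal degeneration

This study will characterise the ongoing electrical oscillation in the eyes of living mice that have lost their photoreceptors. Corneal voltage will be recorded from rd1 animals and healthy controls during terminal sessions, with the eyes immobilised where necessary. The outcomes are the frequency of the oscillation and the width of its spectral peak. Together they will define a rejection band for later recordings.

Only recordings made under ketamine/xylazine will contribute to the estimates, because the anaesthetic alters both outcomes. Urethane, although convenient for terminal work, slows the rd1 peak to about 7-8 Hz and narrows it to roughly 1 Hz. Ketamine/xylazine gives a peak about 5 Hz wide at 10-15 Hz, a frequency consistent with isolated retina, whether or not the mouse is paralysed and ventilated. Benzodiazepines will be excluded because diazepam nearly abolishes the rhythm. Isoflurane and barbiturates will be avoided because they also enhance GABA-A signalling.

1. We will induce with intraperitoneal ketamine (87.5 mg/kg) and xylazine (10 mg/kg), supplementing with 10% of the ketamine dose before the effect fades at about an hour.
2. Mice will breathe spontaneously where possible. Pancuronium (0.4 mg/kg intraperitoneally) will be given only after surgical anaesthesia and ventilation are established. Paralysed mice will receive top-ups on a schedule set in unparalysed animals, with continuous heart rate monitoring and supplementation at any sign of arousal.
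3. With the head fixed and whiskers taped back, we will record in darkness at 0.1-500 Hz, sampling at 2 kHz.
4. Five-second epochs will be filtered at 1-45 Hz and screened for artefacts, and their spectra will be averaged for each eye.
5. Log power will be modelled as an aperiodic background plus Gaussian peaks. Frequency is the Gaussian mean, and full width at half maximum is 2.355 standard deviations.
6. A peak will be accepted only if it is absent from controls and does not follow breathing or heartbeat. A slow, sharp peak will prompt a review of the drug record.
7. The rejection band will be centred on the median across animals, with the median width expanded to cover the spread of centres. We anticipate a centre of 11-13 Hz and a width of at least 5 Hz.

Data will never be pooled across anaesthetics. Since support for this choice rests on few mice and no awake recordings, the band will remain tunable.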